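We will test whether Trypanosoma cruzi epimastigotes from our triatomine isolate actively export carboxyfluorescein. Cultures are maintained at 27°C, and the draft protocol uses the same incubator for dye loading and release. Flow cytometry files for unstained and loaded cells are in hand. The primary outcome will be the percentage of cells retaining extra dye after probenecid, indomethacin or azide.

The 27°C incubation risks a false negative, probably because controls export too slowly to separate from inhibited cells. We will therefore load and allow efflux at 37°C, where responses can be several times larger, keeping a parallel 27°C arm to describe transport at insect temperature. Doses will be titrated around 7.5 mM probenecid, 600 µM indomethacin and 40 mM azide, the last as an hour's pretreatment in glucose-free PBS. At each temperature, we will gate at the matched control's 95th percentile and subtract its positive percentage. Because strains may differ, we will pilot both arms and check every treatment's viability at 37°C.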